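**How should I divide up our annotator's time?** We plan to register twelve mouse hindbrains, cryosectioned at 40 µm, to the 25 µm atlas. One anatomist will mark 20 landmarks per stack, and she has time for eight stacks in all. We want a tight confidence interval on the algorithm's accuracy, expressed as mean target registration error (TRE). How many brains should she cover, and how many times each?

**Best answer.** First ask what the interval would surround. You're treating the output of a two-stage process as a measure of one stage. When both stages contribute, that estimate runs high, and replication only makes the inflated value more precise. People who dye virus-like particles meet this problem: stray cell vesicles in the preparation can hold almost all the dye, however reproducible the average per particle.

Your stages are marking and registration. You could get a beautifully narrow interval that makes the algorithm look much worse than it is, because an expert's error can be several times the software's. Repeats won't help when she picks the same wrong section each time.

I'd spend seven slots on different real brains, once each, and one on a simulation. Reslice the atlas obliquely at 40 µm, perturb the slices with shifts, rotations and warps drawn from your registrations, and store the transforms. She marks it without seeing those or any results, and the algorithm runs as usual. Report annotator, algorithm and combined error distributions, flagging the algorithm's as optimistic. Then give your interval for the real brains, explicitly as combined annotator and algorithm error.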